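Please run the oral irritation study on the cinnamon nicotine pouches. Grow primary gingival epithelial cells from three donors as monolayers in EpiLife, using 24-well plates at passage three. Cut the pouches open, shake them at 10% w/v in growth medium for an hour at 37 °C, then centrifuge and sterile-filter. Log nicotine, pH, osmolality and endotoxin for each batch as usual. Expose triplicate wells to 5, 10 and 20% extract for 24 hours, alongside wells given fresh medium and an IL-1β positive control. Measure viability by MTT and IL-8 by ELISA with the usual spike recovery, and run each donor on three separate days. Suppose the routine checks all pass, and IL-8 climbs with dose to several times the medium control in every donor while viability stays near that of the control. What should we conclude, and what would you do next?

A dose-dependent IL-8 rise in every donor looks like a real response, provided the extraction has not changed the medium in some unrelated way. Pouches carry alkaline salts and sweeteners, and their plant-derived filler could bring endotoxin, but pH, osmolality and endotoxin all passed. Spike recovery argues against ELISA interference, and the IL-1β wells show that the cells respond normally.

The filler could also adsorb growth factors or hydrocortisone, and my fresh-medium control has not been shaken or filtered. Yet even the top dose contains 80% fresh medium, so complete stripping would lower supplements by only a fifth. I doubt that could multiply IL-8 several times. EpiLife is low in calcium, so calcium leached from the pouch might nudge the cells toward differentiation, but that too seems a weak explanation for so large a rise within a day.

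Flavor compounds could reduce MTT or alter cell metabolism, hiding modest toxicity. That limits how firmly I can call the exposure harmless, although it would take a coincidence for interference to cancel substantial cell loss at all three doses. Cinnamaldehyde can evaporate or react with medium components, which would more likely understate the effect than create it. Nicotine could contribute alongside the flavoring, but both belong to the product I was asked to test.

I would conclude that this pouch extract reproducibly induces IL-8 in gingival epithelial cells without a detectable fall in MTT viability, consistent with irritant potential. The result does not identify the responsible ingredient or predict severity in a mouth, where tissue is stratified and exposure is intermittent. My next step is to write it up as run, showing each donor's dose response against measured nicotine and treating the three donors as the biological replicates.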